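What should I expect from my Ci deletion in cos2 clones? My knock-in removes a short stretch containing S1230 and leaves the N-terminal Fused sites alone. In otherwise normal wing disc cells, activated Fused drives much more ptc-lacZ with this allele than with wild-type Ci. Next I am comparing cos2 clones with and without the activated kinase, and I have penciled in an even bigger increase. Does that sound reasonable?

Without Cos2, activated Fused strongly stimulates Ci with intact sites but fails to stimulate, and often inhibits, Ci missing a site cluster. Yours has lost S1230, so predict a drop or no change, despite its hyperactivity and remaining sites. Cos2 probably helps the kinase use an incomplete set.

Measure smo clones with and without Fused, both with and without Cos2. Normalize to wild-type borders from the same experiment, subtract the no-Fused value, and test two-sided. Evidence is limited to membrane-tethered Fused, so check the direction yourself, confirming that dose-matched wild-type Ci rises.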